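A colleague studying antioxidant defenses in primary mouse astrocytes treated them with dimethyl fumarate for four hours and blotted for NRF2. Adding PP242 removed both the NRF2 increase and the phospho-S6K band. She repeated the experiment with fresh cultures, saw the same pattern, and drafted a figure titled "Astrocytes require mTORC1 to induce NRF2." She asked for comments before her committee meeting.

The title goes beyond the data. Losing phospho-S6K confirms that mTORC1 was inhibited, but leaves open why NRF2 stayed low. Repetition cannot settle this, since off-target effects repeat too. In HEK293T cells, PP242 can abolish an induction that survives Torin1, rapamycin and starvation. Support for that is thin and reports from other labs are mixed, so she must test astrocytes themselves.

She should run vehicle, PP242, Torin1 starting at 250 nM, rapamycin at 20–100 nM, and serum and amino acid withdrawal, each with and without dimethyl fumarate at the same oxygen level. Torin1 is the essential arm, because rapamycin spares much 4E-BP1 phosphorylation. She should titrate it and PP242 to equal suppression of phospho-S6K and phospho-4E-BP1. Induction is loading-normalized NRF2 with activator minus that without, and each treatment's induction should be tested directly against vehicle's.

A block confined to PP242 is probably off-target. A block shared with Torin1 would justify genetic confirmation. For now, her legend should say that PP242 prevented induction, possibly independently of mTOR.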